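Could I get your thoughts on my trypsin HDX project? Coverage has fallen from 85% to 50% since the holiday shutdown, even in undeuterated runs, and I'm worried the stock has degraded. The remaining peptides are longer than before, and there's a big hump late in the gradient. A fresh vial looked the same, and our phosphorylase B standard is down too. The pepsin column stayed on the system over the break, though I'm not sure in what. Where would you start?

I'd start with the pepsin column. Longer peptides and a late hump suggest incomplete digestion, and the fresh vial and phosphorylase B results argue against degraded stock. Pepsin is irreversibly inactivated near neutral pH, and drying or organic solvent can also damage it.

First, remake the quench and mobile phases, confirm that a quenched sample reads about pH 2.5, and check the digestion flow and temperature. Then digest phosphorylase B with fresh pepsin in solution (1:1 by weight, five minutes on ice) and inject it with the column bypassed.

If coverage recovers, replace the column, using solution digestion meanwhile. Washing with 1.5 M guanidine at pH 2.5 only helps with fouling. If coverage stays low, check the trap and analytical column with a peptide standard.

Before future shutdowns, store the column capped at 4 °C in 0.1% formic acid.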